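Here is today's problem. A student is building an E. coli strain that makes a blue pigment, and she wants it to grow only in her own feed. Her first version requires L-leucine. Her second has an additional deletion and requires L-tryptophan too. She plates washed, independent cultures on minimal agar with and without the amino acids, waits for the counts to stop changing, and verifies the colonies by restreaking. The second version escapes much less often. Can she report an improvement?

She should report it, using the counts she already has. Some of you are hesitating because a missing amino acid can make ordinary plates misleading. But ask what the amino acid is for. D-alanine and diaminopimelate go into the cell wall. A mutant that scrapes together a little of either may build a wall so poor that it bursts before you ever see a colony. With those requirements, you repeat the comparison on agar containing sucrose and magnesium, and the better strain may lose its lead.

Now look at hers. L-leucine and L-tryptophan go into proteins. A cell that runs short of them slows down or stops, and its wall stays sound. Osmotic support has no fragile population to rescue here.

So she does the usual arithmetic. For each version, she divides verified escapees by viable cells plated. She takes the ratio of the two frequencies and gives confidence intervals. If the second version produced no colonies, she uses three over the cells plated as its 95% upper bound. She names her plating conditions, and she writes it up.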